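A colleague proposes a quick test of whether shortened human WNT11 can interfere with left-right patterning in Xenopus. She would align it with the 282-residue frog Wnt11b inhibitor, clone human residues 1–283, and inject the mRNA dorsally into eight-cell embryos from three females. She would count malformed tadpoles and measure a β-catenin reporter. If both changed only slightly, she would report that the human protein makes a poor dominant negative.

That conclusion would reflect where she cut. In Xenopus given mRNA, human WNT11 ending at 283 is weak, whereas ending at 271 brings it roughly level with the frog inhibitor. The frog protein loses strength from the equivalent shortening and should stay at 282.

She should inject equal doses of human 1–271 with its native ending, frog 1–282 and full-length WNT11, alongside an injection control. Her assays also need replacing, because both full-length and shortened WNT11 deform embryos and lower the reporter. She should score the normally left-sided gene pitx2c at stages 30–32. Excess signal mainly makes it bilateral, while the inhibitor's leading defect is no expression.

A student asks, "Why is the longer one worse, and would a different explanation change the plan?"

Less of it accumulates. That is probably the reason, though each molecule could also be less effective, and the frog protein's opposite response is unexplained. The choice rests on how well the constructs inhibit, so it holds either way. She should clone 1–271.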